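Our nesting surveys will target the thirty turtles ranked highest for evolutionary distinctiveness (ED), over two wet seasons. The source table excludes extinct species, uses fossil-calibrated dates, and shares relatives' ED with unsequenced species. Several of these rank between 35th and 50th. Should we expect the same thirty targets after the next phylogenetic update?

Your ranking includes values inferred from a different set of cases, and such values tend to reflect their donors. Reaction speeds borrowed from DNA similarly overstate how fast strands exchange on its mimic PNA, probably partly because PNA pairs more tightly.

Your donors are sequenced turtles, whose scores probably omit their missing relatives' unique history. Sharing can underestimate ED by 30–50%, so some near misses may belong on your list. The evidence across labs is inconsistent, so please test this.

Imputed scores should not exclude species as though they were tree-derived. Sample complete dated trees, constraining missing turtles to genus or family, and rerank by median ED. Failing that, admit species whose divergence from their closest living relative exceeds the cutoff ED, and mark undecidable ones unresolved.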